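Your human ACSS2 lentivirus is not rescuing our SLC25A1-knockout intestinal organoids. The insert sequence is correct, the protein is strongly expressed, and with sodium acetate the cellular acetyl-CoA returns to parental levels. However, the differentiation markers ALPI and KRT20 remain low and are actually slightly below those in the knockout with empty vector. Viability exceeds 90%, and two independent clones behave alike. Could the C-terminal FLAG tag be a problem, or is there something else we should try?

The FLAG tag is unlikely to be the problem, since the acetyl-CoA recovery suggests the enzyme is working, provided acetate alone does less in empty-vector cells. More likely, ACSS2 cannot replace the citrate route. ACSS2 and ACLY may supply separate acetyl-CoA pools, so the total can recover while differentiation stays low or worsens. This is uncertain in intestine, so test it.

The most informative next experiment is to compare empty vector, ACSS2, guide-resistant SLC25A1 and a similarly expressed transport-dead version (R282H), each with and without acetate, alongside parental organoids. Match organoid size and Wnt withdrawal, since both affect these markers. If only wild-type SLC25A1 rescues, you have good evidence that transport matters and restoring total acetyl-CoA is insufficient. If it also fails, the clones may have adapted in culture, so move to an acute knockout in fresh organoids.

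Also try restoring citrate itself. Express the importer SLC13A5 if your organoids lack it, test with and without citrate, and confirm that intracellular citrate rises. Rescue may be partial.

There are three other possibilities:

1. The acetate dose or strong overexpression may itself hinder differentiation. Titrate acetate from 0.5 to 5 mM with matched sodium chloride controls, allowing for any already in your medium, and use less virus if ACSS2 also lowers the markers in parental organoids.
2. Losing SLC25A1 also disturbs mitochondrial metabolism and cytosolic NADPH and alpha-ketoglutarate supply, and can raise 2-hydroxyglutarate, which inhibits demethylases. Measure alpha-ketoglutarate and 2-hydroxyglutarate, and try dimethyl alpha-ketoglutarate at around 1 mM.
3. The acetyl-CoA may feed lipid synthesis rather than histone acetylation, favouring a progenitor state. Measure H3K27ac by blot and at ALPI and KRT20, and check LGR5 and MKI67. If acetylation remains low and ACSS2 stains mainly in the cytoplasm, try a nuclear-targeted version, though it may not substitute either.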